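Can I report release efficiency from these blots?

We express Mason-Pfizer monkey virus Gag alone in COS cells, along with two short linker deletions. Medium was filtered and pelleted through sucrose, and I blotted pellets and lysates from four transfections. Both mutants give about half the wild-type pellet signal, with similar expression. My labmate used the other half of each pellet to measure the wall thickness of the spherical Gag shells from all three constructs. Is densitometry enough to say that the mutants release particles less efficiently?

A pellet band measures sedimentable Gag, whatever shape that Gag is in. This matters when a band is the only evidence that a new mutant assembles, since a protein that forms no recognizable particles can still come down in quantity. In that situation you need electron microscopy before calling the deleted region dispensable.

Your labmate, however, has measured actual shells from every construct, in these very pellets. Their existence is settled, so yes, go ahead with densitometry.

Use unsaturated exposures and the same detection for both fractions, subtract background, and correct for the proportion of each sample loaded. Within each transfection, work out 100 × (mutant pellet/lysate) / (wild-type pellet/lysate). Plot all four values for each mutant with their mean and spread.

If the numbers bear out your impression, report that both mutants form particles and release pelletable Gag at about half the wild-type efficiency in COS cells. Cite the shell measurements for the first claim and your blots for the second.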